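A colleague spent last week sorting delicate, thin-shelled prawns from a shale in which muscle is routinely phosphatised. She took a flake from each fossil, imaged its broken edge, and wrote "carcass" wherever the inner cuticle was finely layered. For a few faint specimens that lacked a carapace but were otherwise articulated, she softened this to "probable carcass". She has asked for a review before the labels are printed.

Even "probable" is unsupported. The layering criterion comes from lobsters, and thin-shelled prawns can shed cuticle with its finest inner laminae intact. Layering alone warrants "indeterminate". She should relabel by muscle, searching under visible and ultraviolet light and checking apparently empty bodies against emission spectra of local muscle and cuticle. Muscle means a carcass. In this shale, its verified absence from a well-exposed body means a moult. If the faint specimens prove empty, their selectively missing carapaces make them her most secure moults, provided they were covered quickly in quiet water.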